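What a preparation leaves behind is seldom a fair sample of what went in. Microbiologists measure bacterial films by staining them, dissolving the dye in ethanol and reading the colour. Some treated films hold back extra dye, so a real increase can stay on the glass, unseen.

Crab physiologists face something similar. A molting hormone is stored in small regions of a fragile organ, and if those tear away during dissection, the animal seems to have released it. Both measurements faithfully describe an incomplete harvest.

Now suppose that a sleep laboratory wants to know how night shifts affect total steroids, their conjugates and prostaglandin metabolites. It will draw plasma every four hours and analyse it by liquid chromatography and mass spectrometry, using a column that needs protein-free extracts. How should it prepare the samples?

Ordinarily one clumps the proteins and spins them out. But hormones cling to proteins, so the pellet probably keeps a share, like the stained glass or the torn tissue, and the workers' levels risk reading low.

The answer here is to cut up the proteins first with the enzyme proteinase K, which improves recovery. Trying to loosen their grip with phosphoric acid can actually reduce it. Add internal standards, then 0.4 mg/mL enzyme and 5 mM calcium chloride, and shake for 15 minutes at 37 °C. Only then precipitate with zinc sulfate and cold methanol. Spin, dilute the liquid to about 25% methanol, and finish the cleanup on an HLB extraction cartridge.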